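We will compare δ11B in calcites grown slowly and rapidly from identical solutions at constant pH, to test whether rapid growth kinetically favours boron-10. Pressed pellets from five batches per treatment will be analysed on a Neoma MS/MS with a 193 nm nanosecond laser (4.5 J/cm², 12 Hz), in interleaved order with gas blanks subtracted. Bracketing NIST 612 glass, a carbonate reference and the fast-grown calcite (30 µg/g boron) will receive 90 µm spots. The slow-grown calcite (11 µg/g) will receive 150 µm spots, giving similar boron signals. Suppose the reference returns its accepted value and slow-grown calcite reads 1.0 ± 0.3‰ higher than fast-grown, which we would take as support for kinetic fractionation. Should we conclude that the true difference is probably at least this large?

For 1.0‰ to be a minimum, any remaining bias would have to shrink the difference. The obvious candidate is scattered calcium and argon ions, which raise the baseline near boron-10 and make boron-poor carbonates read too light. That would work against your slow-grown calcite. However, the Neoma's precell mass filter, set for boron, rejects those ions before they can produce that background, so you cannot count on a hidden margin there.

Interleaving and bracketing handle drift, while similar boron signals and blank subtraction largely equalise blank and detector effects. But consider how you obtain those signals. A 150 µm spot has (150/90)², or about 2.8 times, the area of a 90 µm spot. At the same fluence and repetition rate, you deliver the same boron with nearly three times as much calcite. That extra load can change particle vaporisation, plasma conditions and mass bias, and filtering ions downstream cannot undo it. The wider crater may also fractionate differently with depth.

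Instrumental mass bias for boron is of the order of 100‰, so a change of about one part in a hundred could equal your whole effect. Would that change widen your gap or narrow it? No calculation from your settings can tell you, and here you have to rely on what has been measured experimentally. With nanosecond ablation on the Neoma MS/MS, carbonate sampled with a broader beam than the bracketing glass tends to come out too heavy, although extra plasma load would ordinarily be expected to make it lighter. The basis for this is narrow and the mechanism unsettled, so treat it as the likely direction rather than a numerical correction.

Your slow-grown pellets, at 150 µm against 90 µm glass, are in exactly that position. Your fast-grown pellets and reference are not, so an accurate reference offers no reassurance, and the ±0.3‰ omits an error shared by the whole treatment. The mismatch has probably enlarged the difference and may have produced all of it.

Do not report 1.0‰ as a minimum or as evidence of kinetic fractionation. Keep the glass at 90 µm and reanalyse every carbonate at that same diameter, averaging more spots where boron is low. Add three 150 µm spots on the reference to see how far the broad beam moves it on your instrument, and test your hypothesis using only the measurements whose diameter matches the glass.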